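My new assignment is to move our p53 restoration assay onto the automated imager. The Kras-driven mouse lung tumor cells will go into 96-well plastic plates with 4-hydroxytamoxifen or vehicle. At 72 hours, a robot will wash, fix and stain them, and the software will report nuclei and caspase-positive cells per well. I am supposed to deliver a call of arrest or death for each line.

Automation leaves me with washed monolayers, and those can miss p53's killing. These lines slow down on plastic and in Matrigel, while apoptosis at 72 hours can show only in the gel. I need Matrigel wells alongside. Since findings vary between labs, I will compare the caspase rise over vehicle in gels, washed wells, and wells plus all floating cells, collected before the robot discards them. If washed wells match the gels, I will use those. If floating cells close the gap, I will always count them. Otherwise, I will run both formats.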